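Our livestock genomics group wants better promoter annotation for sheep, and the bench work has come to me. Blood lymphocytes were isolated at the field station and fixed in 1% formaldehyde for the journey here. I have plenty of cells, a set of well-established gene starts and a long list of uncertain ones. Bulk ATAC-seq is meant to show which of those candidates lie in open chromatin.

The natural first move is to take the standard protocol, tagment at 37 °C and simply append a crosslink reversal. That could leave my weaker candidates buried in background. Formaldehyde flips the response to heat: going to 55 °C erodes start-site enrichment in unfixed nuclei, yet boosts it by something like 50% in fixed ones.

My working choice is therefore half an hour at 55 °C in a thermocycler, followed by SDS and proteinase K for 15 hours at 65 °C.

I am extrapolating from a single human line, so one animal's cells will go through both temperatures first. Using only the trusted gene starts, I will calculate peak aggregate coverage over coverage 2 kb away. I will also record mitochondrial content and nuclear reads in a shared peak set, remembering that the latter hardly responds to temperature.

Slightly poorer enhancer coverage will not hurt this annotation. Extra mitochondrial reads will hurt the budget, so I will divide my nuclear target by the non-mitochondrial fraction before booking sequencing. Every animal then gets the same conditions.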